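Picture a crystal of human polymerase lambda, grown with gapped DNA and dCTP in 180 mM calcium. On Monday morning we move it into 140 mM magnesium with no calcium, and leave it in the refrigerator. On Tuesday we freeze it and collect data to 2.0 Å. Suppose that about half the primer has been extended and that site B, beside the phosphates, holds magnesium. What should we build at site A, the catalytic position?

You want to say magnesium, but A may remain around three-quarters calcium. Site B speaks only for itself. And product tells you what happened since Monday, while the metal tells you about one instant on Tuesday.

So build both ions, seventy percent calcium and thirty percent magnesium. Refine them separately from B and the product, keeping their total at most one and their B-factors like their neighbors'. Those percentages are only a lightly supported first guess. Vary them, see whether they converge, and look for calcium's anomalous signal.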